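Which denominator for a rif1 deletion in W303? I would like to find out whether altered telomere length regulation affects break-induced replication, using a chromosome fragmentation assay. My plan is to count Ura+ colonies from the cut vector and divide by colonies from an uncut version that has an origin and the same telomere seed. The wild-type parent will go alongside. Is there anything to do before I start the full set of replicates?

Best answer: Test your circle in the mutant first. In S288C pif1-m2 cells, a circle with an origin and a telomere seed can produce no transformants even though it has nothing to repair, whereas seed-free pRS416 does transform. It isn't established whether other telomere mutants or backgrounds behave that way, so your case needs a check.

Transform wild type and rif1 with equal amounts of each circle, in separate tubes. For each strain, divide colonies from your circle by colonies from pRS416. A much lower ratio in rif1 means your usual control is at a disadvantage there. Using it would inflate the mutant's repair efficiency and could mask a defect.

If the ratios are similar, keep your circle. If the mutant's is much lower, transform both strains in parallel with 100 ng of cut vector or pRS416, and divide by the pRS416 counts. Changing the control moves the wild-type value too, so never mix efficiencies from the two plasmids. Run the check, then commit to one denominator for both strains.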